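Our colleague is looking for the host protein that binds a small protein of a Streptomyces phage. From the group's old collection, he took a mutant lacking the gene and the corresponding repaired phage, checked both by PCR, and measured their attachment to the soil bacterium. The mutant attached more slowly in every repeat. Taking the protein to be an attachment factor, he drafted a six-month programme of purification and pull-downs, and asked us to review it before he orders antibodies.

Sequence the complete genomes of both assayed lysates before placing the order. The whole programme rests on the missing gene causing slow attachment, yet an unnoticed tail mutation could produce the same result in every repeat. Old stocks have had many chances to acquire variants or be confused, and his PCR inspected just one site.

He should align both read sets against a common reference, establish the deletion's real size, and search for point changes, indels, missing segments and foreign DNA, noting gaps in coverage. Each variant needs a predicted coding effect and a frequency, obtained by dividing its read count by local depth. Above all, he must see whether the repaired phage carries the same near-fixed variants as the mutant away from the repair.

If nothing else distinguishes them, the pull-downs are justified, provided he considers effects on flanking genes. Further differences would weaken his idea without disproving it. He could then test whether independently made mutants attach slowly while several phages with the gene intact attach normally. For now, the proposal should give the measured rates and acknowledge that the genetic backgrounds are unverified.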